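Can you lose something just by getting ready to look at it? Warm yeast mildly, and a certain protein gathers into spots that you can see under the microscope. Break the cells and spin down their granules, and that protein isn't enriched in the pellet, although the standard markers are. Its association probably falls apart during lysis.

Or ask which bacteria a fluorescent wall-binding protein recognises. You add EDTA to clear its path, and some species that would have glowed stay dark. Possibly you've peeled off the binding sites, or taken away metal ions that they need. Both times, a step meant to reveal something makes it seem absent.

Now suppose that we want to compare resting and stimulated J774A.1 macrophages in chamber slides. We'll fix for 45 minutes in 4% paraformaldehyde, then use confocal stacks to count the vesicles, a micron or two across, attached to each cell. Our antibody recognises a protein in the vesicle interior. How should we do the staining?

We have to breach a barrier while preserving a delicate attachment, and a treatment that does the first can easily undo the second. Detergent is our EDTA. The vesicles are the protein that slips from the granule, and the cells are the markers that stay behind and reassure us. We would undercount, and might miss the response to stimulation.

In yeast, crosslinking first rescues the association. But our sample is already fixed, and its vesicles remain fragile, probably in part because lipids fix poorly.

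So we must soften the treatment itself. As little as 0.01% SDS with 0.004% Triton X-100 can detach them. Use 0.0015% SDS with 0.0006% Triton in PBS, for 8 minutes at room temperature. Wash once, carefully, and leave detergent out of everything afterwards. Treat both groups identically, and expect your stained counts to miss roughly half the original vesicles.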